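When does a negative result describe only the preparation?

Bcl-xL stripped of its membrane anchor can fail to inhibit a calcium channel that the complete protein inhibits. It still folds properly, so a folding check reveals nothing. Possibly the anchor gathers it at the membrane or touches the channel.

An isolated piece of HIV's envelope often fails to soak up antibodies directed at a sugar site on that very piece. Perhaps they favour the three-part assembly, or the laboratory-made piece has different sugars.

Each time, a simplified substitute makes a true partner look like a stranger.

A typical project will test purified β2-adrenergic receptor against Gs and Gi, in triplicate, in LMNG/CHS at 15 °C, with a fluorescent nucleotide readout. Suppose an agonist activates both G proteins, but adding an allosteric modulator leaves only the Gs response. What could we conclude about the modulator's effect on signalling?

Here a substitute replaces the protein's native surroundings, and interactions that those surroundings sustain can disappear. The absent bilayer is our missing anchor or envelope, and Gi is the partner we might wrongly reject. Surviving Gs activity, like correct folding, shows only that the protein isn't ruined.

For this receptor that is a suspicion. There is a precedent in mGlu5, where one ligand pair fails to activate Gs in LMNG/CHS but succeeds in bicelles, by an unproven mechanism.

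Because detergent can remove one coupling under one ligand condition, the result would not yet establish ligand-directed selectivity.

1. For now, name the detergent and state that the loss may reflect the missing bilayer.
2. Move some of the same preparation into lipid. Try 12% bicelles of DMPC:CHAPSO at 2.8:1.
3. Test both G proteins with each ligand and the pair, against ligand-free baselines in each environment.
4. If Gi activation returns, report that its loss depends on the environment.
5. If it stays absent, confirm with both ligands on full-length receptor in cells before claiming selectivity.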